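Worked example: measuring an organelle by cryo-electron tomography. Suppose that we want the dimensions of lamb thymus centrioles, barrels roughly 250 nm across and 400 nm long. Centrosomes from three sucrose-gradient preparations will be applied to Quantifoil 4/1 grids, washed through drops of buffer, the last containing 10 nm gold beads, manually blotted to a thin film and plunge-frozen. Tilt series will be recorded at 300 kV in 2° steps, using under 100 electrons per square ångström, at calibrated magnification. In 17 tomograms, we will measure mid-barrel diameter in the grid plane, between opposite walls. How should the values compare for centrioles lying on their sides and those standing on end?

Calibrated magnification applies equally to both orientations, but the forces during blotting do not. A centriole is a hollow barrel about as thick as the film you are trying to leave, or thicker. On its side, it is squeezed across its diameter as the film thins, so it becomes oval and spreads in the grid plane, exactly where you measure. On end, it is loaded along its stiff microtubules and should keep a nearly circular section. As a rough estimate, flattening a 250 nm barrel to 200 nm at constant perimeter widens it to about 295 nm, which is easily measurable.

The missing wedge also affects the orientations differently, but it mainly blurs along the beam. It should shift in-plane wall positions much less than this, although it makes the flattened height harder to measure.

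Expect side-lying centrioles to read wider, plausibly by tens of nanometres and most in the thinnest ice, while upright ones stay near 250 nm. Don't pool the 17 values or read the difference as biological. Report them by orientation, plot width against local ice thickness, and take the native diameter from round, end-on barrels, checking it against side-lying ones in ice thick enough to leave them uncompressed.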